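Seeing cultured heartworm larvae paralysed by a little drug, a hurried reader might declare the species highly sensitive. Larvae recovered from animals can tolerate vastly more, probably because they have developed properly while cultured larvae have not.

Likewise, broth makes Staphylococcus aureus look easy to control with targocil, an inhibitor of wall polymer export. In serum, for unknown reasons, even generous doses can leave the polymer accumulating. These cases share a pattern, in which artificial conditions flatter the attack.

**Exercise**

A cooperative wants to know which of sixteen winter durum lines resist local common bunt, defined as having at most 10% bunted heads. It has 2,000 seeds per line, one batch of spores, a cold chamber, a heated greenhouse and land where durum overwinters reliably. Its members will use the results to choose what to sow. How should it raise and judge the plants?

**Solution**

The open choice is how closely the test environment should resemble the one that matters. Convenient substitutes tend to understate resistance. Chamber-raised durum would correspond to cultured larvae or broth-grown bacteria, and members might lose lines that would serve them well.

For durum this is a suspicion. In bread wheat, the 10% cutoff does fail to transfer: long, constant vernalization followed by indoor growth defeats lines that pass outside, probably through the cold.

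Use the land. Coat seed with about 0.75 g of spores per 100 g, and sow in autumn at soil temperatures of 5–10 °C. Allow at least two randomized blocks, roughly 140 plants per plot and two seasons. Distrust passes if a susceptible check stays below 50%. Reject lines that repeatedly exceed 10% outdoors, and regard any failure confined to the greenhouse as unconfirmed.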